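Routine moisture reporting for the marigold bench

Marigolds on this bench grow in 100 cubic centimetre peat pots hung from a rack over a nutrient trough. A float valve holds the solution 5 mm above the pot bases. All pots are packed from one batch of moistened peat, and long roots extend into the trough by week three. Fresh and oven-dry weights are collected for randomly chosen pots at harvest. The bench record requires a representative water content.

A quick average would misdescribe pots hanging above an air gap. There, as few as three roots lying together can lift solution 1–2 cm and keep some pots above 70% water by volume, while unconnected pots dry. On this bench the bases are submerged, so every pot takes up solution directly, whatever its roots do. Use the ordinary average.

1. Keep the random sample as one group. There is no gap for roots to bridge, so sorting by root arrangement is unnecessary.
2. Use fresh weights taken promptly after the same brief dripping time, because unequal drainage and evaporation add error.
3. Use dry weights taken once the mass has stopped falling, because leftover water makes the result too low.
4. Calculate percent water as 100 × grams lost / pot volume in cubic centimetres. A gram of water occupies about one cubic centimetre, so for these pots the grams lost equal the percentage.
5. Enter the mean, standard deviation and number of pots, along with the immersion depth, so that readers know how the peat was supplied.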